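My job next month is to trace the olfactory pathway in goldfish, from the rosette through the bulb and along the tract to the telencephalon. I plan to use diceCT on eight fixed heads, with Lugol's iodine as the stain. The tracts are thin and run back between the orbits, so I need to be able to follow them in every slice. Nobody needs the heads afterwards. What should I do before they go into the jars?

Fish lenses soak up a lot of iodine, and they can cause CT artefacts. That warning is only anecdotal, but it comes from goldfish as well as bamboo sharks, and my tracts pass between the eyes. Watching only for trouble from bone would miss it.

If I needed intact eyes, I'd first scan a stained spare with and without its lenses. I don't, so before staining I'll nick each corneal margin, cut the suspensory ligament and lens muscle, and lift out the lens, keeping the eye cup in place. Then I'll check the orbital slices for streaks and distorted grey values before tracing.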